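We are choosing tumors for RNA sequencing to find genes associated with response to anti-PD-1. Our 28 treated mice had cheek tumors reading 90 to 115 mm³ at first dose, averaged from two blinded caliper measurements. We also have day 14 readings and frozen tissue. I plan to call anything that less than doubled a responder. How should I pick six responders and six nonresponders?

A mouse cheek that reads about 100 mm³ by caliper may hold almost no tumor, because the jaws also enclose muscle, however carefully you repeat the reading. Your responders could simply be mice that started with very little disease. Do not select by doubling. Relate expression to day 14 absolute volume, and describe the findings as exploratory associations with size. To classify response, run a cohort with CT at first dose and follow-up, measuring tumor by automated left-right subtraction and requiring baselines well above rescan error.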